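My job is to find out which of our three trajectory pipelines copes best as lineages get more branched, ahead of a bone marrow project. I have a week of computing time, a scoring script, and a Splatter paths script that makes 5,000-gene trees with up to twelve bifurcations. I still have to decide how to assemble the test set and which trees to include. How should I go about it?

The script will hand me data and a correct answer together, but nothing confirms that the one supports the other. If a generator adds pieces without checking where earlier pieces lie, bigger outputs get more tangled. Raising the difficulty then changes two things at once.

I want to vary branch number, and I would also be varying how often unrelated branches touch. Using everything up to twelve bifurcations could make me reject a pipeline that handles properly separated lineages well. I can't tell beforehand which of ours would suffer.

Splatter's paths mode has just this defect: non-adjacent segments increasingly short-circuit as the tree grows, with very unequal costs to different methods. So I'll generate all the levels and examine them before scoring. For each tree I'll take the share of nearest-neighbour edges between branches that have no branchpoint in common. That measure is unvalidated, so I'll also inspect embeddings coloured by true branch, retaining more dimensions for bigger trees. Only levels with rare short-circuits will enter the main test set. Then I'll build and check a second set in PROSSTT, holding cells per branch constant, and look for a pipeline that leads in both.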